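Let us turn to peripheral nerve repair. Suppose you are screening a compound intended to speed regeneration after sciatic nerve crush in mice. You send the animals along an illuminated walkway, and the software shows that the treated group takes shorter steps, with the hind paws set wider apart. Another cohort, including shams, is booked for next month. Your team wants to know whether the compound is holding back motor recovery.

Think about how you cross gravel barefoot. Your steps shrink, although your muscles are perfectly good. A treatment that restores movement but leaves a paw hypersensitive could do the same to a mouse, and the camera would place your best recoverers last.

So in the next cohort, you measure sensation with gait, before surgery and every second week, in shams too. Give the mice an hour to settle, touch each paw ten times with a 0.4 g von Frey filament, and count withdrawals. Animals exceeding two at baseline stay out of the pain analysis. Average three tail flick latencies, because thermal changes can come first. For this injury, test heat at the paw as well, since the tail lies outside the damaged nerve's territory.

Now for the measurements that decide the ranking. At the endpoint, film the mice swimming at 25–30°C. The water carries their weight, so tender feet matter much less. Speed is distance over time, counting only continuous stretches away from the walls. Only now do you bring out the rotarod, in case practice would have served as therapy. Train slowly for 30 minutes on each of five days, then average three runs from 3.5 to 35 rpm, stopping at 500 seconds. Should all shams last that long, compare them by swim speed.

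Remember that a weak leg may simply withdraw less. If you can, stimulate the sural nerve under anesthesia with rising currents and compare thresholds and amplitudes of lumbar dorsal horn field potentials. Here those will also reflect how many sensory fibers have regrown.

Finally, rank swimming and rotarod against matched shams, keeping gait and pain as separate results. Poor walkers that also perform poorly probably have a motor deficit. Poor walkers that perform better and are more sensitive may be guarding. We are borrowing from modest evidence in cord compression, so check by repeating the walk under a non-sedating painkiller.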